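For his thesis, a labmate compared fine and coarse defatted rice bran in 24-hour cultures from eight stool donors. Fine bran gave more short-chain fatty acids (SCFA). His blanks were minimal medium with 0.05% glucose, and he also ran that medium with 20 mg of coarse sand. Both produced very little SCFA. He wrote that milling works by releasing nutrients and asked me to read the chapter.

The sand tubes seem to exclude a physical effect, but they had almost nothing to ferment. Inert particles can modestly increase SCFA from a community that has food, and starvation conceals this. A single small dose of coarse grains is also a weak test, because the increase grows with mass and fineness.

I would ask for a repeat with washed inert beads matching both bran sizes, at 0, 20, 100 and 500 mg per 2 mL. He should run the whole series in 5% glucose, which need not erase the effect by 24 hours, and again at a glucose level giving bran-like yields. With the same eight donors, he can fit SCFA ~ bead size + bead mass + (1 | donor).

Next, he should set the fine-minus-coarse bead gap against the bran gap at comparable surface area, taking sphere area as 6 × mass / (density × diameter). This gives only a rough physical share, since the materials differ. Evidence across laboratories is inconsistent, so he may find none, but only fed cultures can tell him.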